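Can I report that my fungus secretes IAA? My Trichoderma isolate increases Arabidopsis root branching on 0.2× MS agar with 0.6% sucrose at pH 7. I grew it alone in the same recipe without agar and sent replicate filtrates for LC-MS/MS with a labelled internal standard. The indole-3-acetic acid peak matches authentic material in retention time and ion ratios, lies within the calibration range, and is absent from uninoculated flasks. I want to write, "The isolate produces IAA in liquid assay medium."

Yes, your data support that sentence.

Such claims run into trouble when production is shown in something rich, like potato dextrose broth, and assumed to carry over to dilute plant medium. There, even established producers can fall below detection despite added tryptophan. Your cultures grew in the plant recipe itself, so you are making no such leap. The worry about lookalike spots on thin-layer plates does not apply either, because retention time and fragment ratios identify your compound, and your blanks show that it depends on the fungus.

Go ahead and quantify as usual. Divide each IAA peak area by its internal standard area, read the concentration from the calibration curve, and correct for any dilution or concentration during preparation. Report the mean and spread across independent flasks, together with culture age, mycelial dry weight and the quantification limit. You do not need an additional broth series.

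Whether that IAA causes the branching is a separate question, and your wording rightly leaves it open.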